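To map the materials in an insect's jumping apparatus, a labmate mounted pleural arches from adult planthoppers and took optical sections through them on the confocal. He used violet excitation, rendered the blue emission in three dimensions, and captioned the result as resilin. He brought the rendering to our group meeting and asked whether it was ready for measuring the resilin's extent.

Stain the resilin with Acridine Orange and image again before measuring. Ordinary chitinous cuticle also gives off blue light at 405 nm, so this rendering merges two materials. Photograph new arches under wide-field ultraviolet, then immerse them overnight in 0.01 mg/ml dye in PBS containing 1% Triton X-100. Map resilin from the bright 520–580 nm emission under 488 nm excitation. Assign the rest of the 410–465 nm signal, excited at 405 nm, to cuticle. Trust the map where it matches the photographs, because this dye can stain other material too.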